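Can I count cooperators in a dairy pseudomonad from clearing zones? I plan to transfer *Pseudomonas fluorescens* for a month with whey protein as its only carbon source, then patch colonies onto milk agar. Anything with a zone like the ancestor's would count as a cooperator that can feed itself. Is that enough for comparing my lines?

Check it first. In *P. aeruginosa* PAO1 passaged on casein, rpoS mutants keep normal zones but lack the aminopeptidase PaAP, so they grow poorly alone. They also outgrow cooperators when rare, and whatever gives them that edge, counting them as cooperators is wrong. Your whey lines may harbour something similar.

The PAO1 mutants fail on ammonium-free M9 agar containing 0.5% N-acetyl-L-glutamate (NAG) and 0.5% sodium pyruvate, read after 24 hours at 37°C. Try that medium at your strain's usual growth temperature, patching about 90 late, zone-forming isolates beside your ancestor and its rpoS null mutant.

Sequence rpoS in a few that grow marginally or not at all. Grow them on whey alone and at 1:99 with a cooperator, matching psdR status if relevant and including some NAG-positive isolates as controls. Cheaters struggle alone but gain in the mixture.

If the ancestor and null differ on NAG, add the plate routinely and exclude failures from your count. Otherwise, require intact rpoS and good solo growth on whey before calling anything a cooperator.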